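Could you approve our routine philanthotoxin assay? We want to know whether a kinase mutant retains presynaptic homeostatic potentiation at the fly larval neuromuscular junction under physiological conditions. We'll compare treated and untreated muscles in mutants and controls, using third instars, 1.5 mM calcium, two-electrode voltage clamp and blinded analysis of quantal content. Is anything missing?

You are comparing different genotypes in a single bath, which can shortchange one whose needs differ from the default. An antibody can similarly seem inactive against the mouse version of its target when pre-incubated on ice, although it works after a warm pre-incubation.

To mislead you, though, the test condition must differ from the one you care about. In this assay, that happens at 0.3–0.5 mM calcium, where some mutants lose compensation that they retain at physiological levels. Your 1.5 mM is already the assumed physiological value, and voltage clamp handles the large responses there.

Run it as planned. Divide mean evoked by mean miniature amplitude, and compare treated with untreated muscles within each genotype.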